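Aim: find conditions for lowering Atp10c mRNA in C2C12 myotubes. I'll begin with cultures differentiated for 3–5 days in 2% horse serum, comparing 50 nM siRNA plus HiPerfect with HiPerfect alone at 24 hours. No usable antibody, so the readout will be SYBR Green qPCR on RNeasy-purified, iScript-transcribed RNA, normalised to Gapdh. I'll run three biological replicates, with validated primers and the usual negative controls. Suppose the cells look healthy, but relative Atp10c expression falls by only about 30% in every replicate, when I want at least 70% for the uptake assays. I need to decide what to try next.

Could a shift in Gapdh be hiding good knockdown? For a true 70% reduction to read as 30%, Gapdh would have to fall by more than half, roughly 1.2 cycles at equal RNA input. That is unlikely in healthy cells at 24 hours, and would show in my existing Ct values. The knockdown is probably just weak. Myotubes are hard to transfect, and I've tried only one dose and time.

Next I'll compare 50, 100 and 200 nM siRNA at 24, 48 and 72 hours, adjusting HiPerfect and including matched non-targeting controls. If no condition reaches 70% with healthy cells, I'll try other sequences, then another reagent or transfection earlier in differentiation.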